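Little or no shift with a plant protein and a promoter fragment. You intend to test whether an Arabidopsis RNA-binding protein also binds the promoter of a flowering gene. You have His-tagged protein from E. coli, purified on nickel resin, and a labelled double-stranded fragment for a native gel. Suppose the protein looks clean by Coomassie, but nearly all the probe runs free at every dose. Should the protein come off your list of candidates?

Dropping it now could mean discarding a real DNA binder. Various RNA-binding proteins bring bacterial RNA through purification, and a clean protein gel does not exclude it. In coilin, such RNA weakens or hides a DNA shift, and human coilin retains it even through boiling in SDS, SDS-PAGE and electro-elution. Those effects aren't established outside coilin, but unless your stock has already been shown to lack RNA, remove the RNA before accepting a negative.

**Digest first.** Before adding probe, incubate part of the stock for 30 minutes at 37°C with RNase A (0.5 units) and RNase T1 (20 units) for each 500 ng of protein. These amounts clear visible RNA from human coilin, so start there and adjust. Mock-incubate a second part.

**Repeat the shift.** Run both parts side by side with the same promoter fragment. Add a lane of fragment plus RNases, because RNase A can bind DNA by itself. Add a lane of digested protein without fragment, because co-purified DNA survives RNase and can resemble a complex on a stained gel. A stronger shift after digestion, with neither control giving such a band, points to interference by RNA.

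**If the shift is still poor, examine the protein.** RNase precipitates some proteins and leaves RNA on others. Confirm that yours remains soluble and shows no RNA on a stained agarose gel. Remove the digestion products and measure A260/280, taking about 0.5–0.7 as a rough guide. Residual DNA also raises this ratio.

**If RNA persists or the protein precipitates, change approach.** Try anion exchange, or else wash the column-bound protein with 4–8 M urea and refold it. Each removes most RNA from at least one other protein, although recovery of DNA binding is not assured. Check solubility and RNA again.

Keep the candidate on your list until a preparation that passes both checks fails to shift the promoter.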